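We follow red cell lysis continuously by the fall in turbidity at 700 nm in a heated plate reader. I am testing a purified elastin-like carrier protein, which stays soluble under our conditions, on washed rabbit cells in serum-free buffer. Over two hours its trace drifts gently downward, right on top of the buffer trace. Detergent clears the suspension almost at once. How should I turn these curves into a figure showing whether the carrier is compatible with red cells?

Your overlapping curves leave the question open. Washed cells can lyse steadily without protein, and a carrier that shields them from this while doing its own damage could produce the same drift. The figure needs an inert-protein trace as its baseline.

1. Repeat the run with bovine serum albumin (BSA) in the carrier's buffer at equal molarity for every dose. Include equal mass too if their sizes are far apart.
2. Record carrier, BSA, buffer and detergent wells from time zero at the same cell density.
3. At each time, convert optical density (D) to percent lysis with 100 × (D_BSA − D_carrier) / (D_BSA − D_detergent).
4. Plot buffer separately. If it falls faster than BSA, using it as zero would conceal activity. The size of that gap has to be measured in your own plates.
5. Check supernatant hemoglobin at the end, since cell shape also affects turbidity.

If the carrier falls only slightly faster than BSA, check dose dependence and another inert protein. Less effective protection could also explain that difference.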